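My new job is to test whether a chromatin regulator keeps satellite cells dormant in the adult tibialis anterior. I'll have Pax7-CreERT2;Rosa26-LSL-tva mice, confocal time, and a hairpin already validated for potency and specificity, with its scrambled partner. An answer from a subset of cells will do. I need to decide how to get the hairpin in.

Off-target effects would normally worry me first, but the validation covers those. What gives me pause is that the available tool prefers the opposite of the state I'm studying. If I take a preference for a rule, I'll either abandon something usable or alter my subject to fit it. These mice are built for RCAS, which favors dividing cells. Rejecting it means months of breeding, while injuring the muscle means mistaking a repair phenotype for an answer about dormancy.

Neither may be necessary. Concentrated RCAS given repeatedly by tail vein can label enough satellite cells in uninjured muscle, possibly because avian retroviruses can sometimes manage without mitosis. Reports conflict, so I'll pilot it, counting labeled Pax7+ cells and giving EdU during dosing to see whether I'm mostly catching dividers.

I'll use RCASBP(A) with CMV-mCherry and the U6-driven hairpin, injecting on three consecutive days from the third day after tamoxifen. Three weeks after the last dose, I'll harvest and fix immediately. Scrambled-labeled single cells should be over 95% Pax7+ and under 5% MyoD+. Against that, I'll look for more MyoD and more labeled fibers per labeled cell.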